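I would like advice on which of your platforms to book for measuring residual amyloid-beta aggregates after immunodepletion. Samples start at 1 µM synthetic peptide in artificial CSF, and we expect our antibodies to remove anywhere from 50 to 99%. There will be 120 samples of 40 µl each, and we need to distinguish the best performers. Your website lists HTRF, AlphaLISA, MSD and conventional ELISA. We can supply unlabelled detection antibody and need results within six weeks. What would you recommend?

I'd book MSD. Your samples should contain roughly 10 to 500 nM residual peptide, so sensitivity is unlikely to be limiting, but its wide range should let you compare 50% and 99% depletion at one dilution. Its washes also reduce interference and hook effects.

1. Run a pilot in weeks one and two, testing tenfold dilutions of starting material, a well-depleted sample and a monomer control.
2. Use an aggregate-selective pair, or the same monoclonal for capture and detection. Supply your antibody free of BSA, Tris and azide for SULFO-TAG labelling, or use a labelled secondary if the host species differ.
3. Spike your depleting antibodies into known aggregate samples, because carryover can mask epitopes and make a poor antibody look excellent.
4. Run duplicates across four plates, each with standards from your starting preparation, plus bead-only and isotype controls. Allow weeks three and four, leaving time to repeat close contenders.

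Compare the percentage remaining, since 98% and 99% depletion differ twofold on that scale. Freeze small aliquots in low-binding tubes, treating standards identically, and confirm labelling time and availability when booking.

Conventional ELISA is a good alternative if cost or scheduling matters most, though it will probably need two or three dilutions. HTRF and AlphaLISA become worthwhile for larger, recurring screens.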